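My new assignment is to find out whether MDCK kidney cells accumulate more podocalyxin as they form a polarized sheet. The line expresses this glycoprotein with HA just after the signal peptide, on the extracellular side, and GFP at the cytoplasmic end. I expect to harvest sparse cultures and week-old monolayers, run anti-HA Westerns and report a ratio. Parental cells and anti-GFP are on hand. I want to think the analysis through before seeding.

A quick HA ratio could confuse a change in processing with a change in amount. The precedent is an M3 muscarinic receptor variant with extracellular HA and CLIP tags in HEK293-derived cells. On denaturing blots, Roche anti-HA detects a weak, fast band and misses the mature, N-glycosylated form that makes up most of that receptor. It is an open question whether podocalyxin in dog cells behaves that way. If it does, monolayers that process the protein more completely could appear to contain less of it.

First, I'll make lysates from sparse and polarized cultures of both the tagged and parental lines. I need both growth states because the mixture of forms could differ between them.

Second comes the step that decides everything else. I'll load identical samples on two blots and probe one for HA and the other for GFP. Only bands absent from the parental lanes will count.

Third, I'll compare band positions and each band's share of its lane. Overall brightness tells me little, since the antibodies differ. If the patterns match, anti-HA stays. If HA misses or under-reports a form, I'll switch to anti-GFP. Moving the tag is another option, but I would have to repeat the comparison afterward.

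Fourth, if I need to identify an N-glycosylated band, I can try tunicamycin while new protein is being made and watch for a loss or shift with the antibody that sees every form. For the M3 receptor, 6 µM throughout induction works. I'd have to adjust the conditions for my cells, and podocalyxin's O-linked sugars would remain.

Finally, I'll run a dilution series. If the mature and immature bands are both linear, I'll try (mature + immature) / loading signal, with background subtracted from each value, and compare monolayers with sparse cultures. If they aren't, I'll use an independent readout, starting with GFP fluorescence per cell above the parental background. The paired blots go first on my schedule.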